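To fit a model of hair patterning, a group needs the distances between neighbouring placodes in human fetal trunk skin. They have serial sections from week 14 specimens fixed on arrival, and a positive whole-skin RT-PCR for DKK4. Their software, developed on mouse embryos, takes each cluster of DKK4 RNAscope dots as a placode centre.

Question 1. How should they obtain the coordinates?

They should map EDAR or SHH foci instead. DKK4 is essentially undetectable in uncultured human placodes, so their software would miss them.

Question 2. Why doesn't the PCR result guarantee staining?

Amplification reveals transcripts far too scarce to outline a placode.

Question 3. How can they distinguish low expression from a faulty probe?

They should stain human explants given 250 ng/mL WNT3A plus 500 ng/mL RSPO2 for about 20 hours. Signal clearly exceeding vehicle controls validates the probe. Spacing must still come from uncultured tissue, because culture changes expression.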